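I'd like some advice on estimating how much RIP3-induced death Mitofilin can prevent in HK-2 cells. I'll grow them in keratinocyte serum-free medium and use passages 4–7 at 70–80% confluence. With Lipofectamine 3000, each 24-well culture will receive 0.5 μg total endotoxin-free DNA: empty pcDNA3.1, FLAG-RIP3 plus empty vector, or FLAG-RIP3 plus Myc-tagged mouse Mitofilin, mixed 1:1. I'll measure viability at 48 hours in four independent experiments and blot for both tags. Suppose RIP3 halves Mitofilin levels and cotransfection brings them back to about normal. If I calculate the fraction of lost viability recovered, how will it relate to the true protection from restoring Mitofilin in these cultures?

The recovered fraction is (rescue − RIP3)/(empty vector − RIP3), using viability in each group. If the Mitofilin plasmid killed cells independently, this would underestimate protection. However, total DNA and lipid exposure are matched, and Mitofilin returns only to about normal. Although a blot averages over cells, cotransfected plasmids largely enter the same ones, so Mitofilin is supplied mainly where RIP3 depletes it. A few cells may overshoot, but substantial toxicity is unlikely.

Conversely, the second expressed protein could reduce RIP3 production and mimic rescue. Both RIP3 groups receive 0.25 μg of its plasmid, and the empty vector also carries a competing promoter, so a large effect is unlikely. The FLAG blot checks this directly.

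The calculated fraction should therefore approximate the true protection from restoring Mitofilin in these cultures, without a substantial bias in either direction. For example, viabilities of 100%, 60% and 80% would mean that about half the RIP3-induced loss was prevented. This assumes comparable FLAG-RIP3 levels and that restoration is judged with an antibody recognising both human and mouse Mitofilin, since Myc reports only the added protein.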